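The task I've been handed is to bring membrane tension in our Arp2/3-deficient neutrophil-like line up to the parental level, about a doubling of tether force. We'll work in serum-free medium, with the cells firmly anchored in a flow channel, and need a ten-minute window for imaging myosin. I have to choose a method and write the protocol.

Washing cells away during treatment would be the usual concern, but these will be firmly anchored.

If I reach for osmotic swelling, I'm counting on a larger outline to mean a tighter skin. That needn't follow when the skin has tucks that let out under a nearly constant pull. Being loose to begin with doesn't make it tighten sooner, either.

Neutrophils have roughly enough tucked membrane to double their area, whereas doubling their volume asks for only 60% more. In actin-impaired cells, half-strength medium can leave the low tether force where it was, probably through this letting out. I could label the cells "tension restored" when nothing of the kind had happened.

So the protocol must define restoration by force, since neither bigger cells nor corrected myosin would demonstrate it. Experience differs from lab to lab, and I'll test our line at 0.5, 0.4 and 0.3 times isotonic strength, with paired tether pulls, a sham exchange and a dye test for leaks. Twice the force means four times the apparent tension at constant bending rigidity, which may be out of reach. I'll accept a dilution only if intact cells hold the parental force throughout the window.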